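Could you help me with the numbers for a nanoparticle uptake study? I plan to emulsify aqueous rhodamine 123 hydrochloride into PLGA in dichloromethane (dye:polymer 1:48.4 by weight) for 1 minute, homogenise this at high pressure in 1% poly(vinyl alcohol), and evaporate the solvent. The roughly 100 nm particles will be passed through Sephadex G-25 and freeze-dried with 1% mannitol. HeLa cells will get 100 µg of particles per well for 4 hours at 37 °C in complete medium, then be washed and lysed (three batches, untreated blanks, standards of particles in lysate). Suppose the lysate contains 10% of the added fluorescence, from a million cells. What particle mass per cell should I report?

Rhodamine 123 is only physically trapped in PLGA, and in a 100 nm particle this small, water-soluble dye is never far from the surface. Sephadex removes dye that is already free, but much of the rest is likely to escape during four hours in warm medium. Released dye enters cells and accumulates in mitochondria, so it survives washing and could supply most of your signal. Your standards cannot distinguish it from encapsulated dye.

The arithmetic gives 10 pg per cell, but you should not report that as particle mass. Report only that 10% of the fluorescence was cell-associated. To measure particles, use covalently labelled PLGA, with particle-free supernatant from a four-hour incubation in medium as a control.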